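A fly geneticist would naturally assume that longer induction of cell killing gives a clearer stress signal in dying tissue. From my reading, a long pulse plus recovery leaves mainly survivors labelled, probably because advanced death depletes the reporter. What I take from this is that pushing cells hard can erase the sign being scored.

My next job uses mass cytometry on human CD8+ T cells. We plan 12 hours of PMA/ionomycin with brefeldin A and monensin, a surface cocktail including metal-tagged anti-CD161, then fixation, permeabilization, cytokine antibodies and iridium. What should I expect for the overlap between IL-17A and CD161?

I too would be reading a label at the end of a long, forceful stimulus, when responders may have stopped displaying it. PMA/ionomycin is my long pulse, and CD161 my reporter. Surface CD161 falls under these conditions in fluorescence cytometry, and changing detectors won't restore it. I expect too little overlap, which would exaggerate the CD161-negative source of IL-17A.

The fly remedy is rescheduling, but CD161 apparently gets internalized, so I can look inside. Clone DX12 recovers at least some signal after Foxp3 buffers. I'll add it with the cytokine antibodies after permeabilization, for 30 minutes at 4°C. Since my metal conjugate is unvalidated for that, I'll compare both orders with and without stimulation. They should agree in resting cells, and later staining should shrink the drop in stimulated ones.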